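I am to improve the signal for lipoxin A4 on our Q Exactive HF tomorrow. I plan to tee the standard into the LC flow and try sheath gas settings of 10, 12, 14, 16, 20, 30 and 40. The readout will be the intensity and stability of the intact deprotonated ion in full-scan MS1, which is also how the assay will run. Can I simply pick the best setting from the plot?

Those closely spaced low numbers remind me of collision energy series. On this instrument, lipid mediators often give nearly identical relative ion intensities below a normalized collision energy of about 18, making tight spacing there redundant.

But my numbers are gas settings, and I am recording intact ions with no collision-cell fragmentation step. There is no collision energy curve to sample or fit, so that threshold has no bearing on this job. I'll run the gas series as written and choose the setting with the strongest steady signal.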